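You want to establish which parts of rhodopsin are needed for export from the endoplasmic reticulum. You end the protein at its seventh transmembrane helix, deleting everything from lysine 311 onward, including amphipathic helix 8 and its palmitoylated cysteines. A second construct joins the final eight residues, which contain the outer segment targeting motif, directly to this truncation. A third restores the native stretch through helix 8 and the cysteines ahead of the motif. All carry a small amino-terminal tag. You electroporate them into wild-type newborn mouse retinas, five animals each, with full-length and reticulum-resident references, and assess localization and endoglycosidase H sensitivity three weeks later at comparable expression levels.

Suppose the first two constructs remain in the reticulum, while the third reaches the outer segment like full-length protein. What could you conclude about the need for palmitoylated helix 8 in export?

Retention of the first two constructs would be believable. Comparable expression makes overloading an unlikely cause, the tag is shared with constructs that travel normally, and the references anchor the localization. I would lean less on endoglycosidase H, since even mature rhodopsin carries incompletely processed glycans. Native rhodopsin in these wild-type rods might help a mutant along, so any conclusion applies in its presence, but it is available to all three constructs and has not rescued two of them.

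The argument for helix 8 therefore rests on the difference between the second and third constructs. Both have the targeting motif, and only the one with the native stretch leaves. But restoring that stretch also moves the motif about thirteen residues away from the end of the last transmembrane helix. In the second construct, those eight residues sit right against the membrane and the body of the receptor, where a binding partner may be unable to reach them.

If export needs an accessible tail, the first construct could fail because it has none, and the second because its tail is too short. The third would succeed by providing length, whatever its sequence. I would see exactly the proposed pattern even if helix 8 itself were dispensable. Length is not all that changes at that junction, however. What did I remove from the very edge of the membrane? The deletion begins with lysine 311, and positive charges on the cytoplasmic side help hold a transmembrane helix in position. Without it, the seventh helix may sit badly and cause retention whatever signal follows. Only the third construct gets the lysine back. An uncharged spacer could thus fail as well, and I would wrongly take that as evidence for helix 8.

The need for palmitoylated helix 8 remains unresolved, since charge, length, helix and lipid were all restored at once. I will make the truncation ending in lysine 311 and a version with that lysine followed by the motif. A matching construct with alanine ahead of the motif will address the spacing concern. If lysine plus motif escapes, even partly, export in these wild-type rods can occur without helix 8 or its palmitates. If lysine alone stays behind, the motif contributes too, and my original junction was hiding its activity. Only if retention persists with the lysine restored will I go on to test the larger elements separately.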